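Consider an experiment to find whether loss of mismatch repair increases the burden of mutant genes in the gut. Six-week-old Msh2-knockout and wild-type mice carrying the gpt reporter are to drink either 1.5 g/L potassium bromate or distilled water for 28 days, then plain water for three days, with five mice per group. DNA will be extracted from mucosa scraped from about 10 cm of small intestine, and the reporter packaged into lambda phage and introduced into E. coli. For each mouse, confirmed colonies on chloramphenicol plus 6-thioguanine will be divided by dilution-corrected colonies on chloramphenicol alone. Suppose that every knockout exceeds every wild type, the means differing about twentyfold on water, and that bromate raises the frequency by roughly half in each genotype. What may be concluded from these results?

It helps to check first that the assay has enough range. Wild-type gpt frequencies are typically a few to ten per million, putting your knockouts at roughly 100 to 200 per million. Recovering a million reporters per mouse would give a handful of mutants against a hundred or more. Nothing approaches saturation, and the denominator corrects for packaging efficiency. Low wild-type counts blur the exact ratio, but cannot plausibly produce a twentyfold gap.

An early mutation could also expand into a clone and inflate one animal's count. However, 10 cm of intestine contains on the order of a hundred thousand crypts or more, and every knockout exceeds every wild type, so occasional large clones are a poor explanation.

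The epithelium renews in roughly three to five days, so some bromate-induced mutants will have been shed. Stem-cell mutations persist, though, and 28 days of dosing spans several renewals, allowing their descendants to populate the mucosa.

You may conclude that Msh2 loss raises the burden of mutant reporter genes in small-intestinal mucosa about twentyfold, without any added oxidant. This is a frequency accumulated since conception, so it does not directly give a mutation rate. Bromate appears to add a modest increase, which is less secure with five mice per group. Taking untreated wild type as 1, the groups read about 1, 1.5, 20 and 30. The absolute increment is therefore larger in knockouts, consistent with mismatch repair limiting oxidative mutagenesis, but they show no greater proportional response.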